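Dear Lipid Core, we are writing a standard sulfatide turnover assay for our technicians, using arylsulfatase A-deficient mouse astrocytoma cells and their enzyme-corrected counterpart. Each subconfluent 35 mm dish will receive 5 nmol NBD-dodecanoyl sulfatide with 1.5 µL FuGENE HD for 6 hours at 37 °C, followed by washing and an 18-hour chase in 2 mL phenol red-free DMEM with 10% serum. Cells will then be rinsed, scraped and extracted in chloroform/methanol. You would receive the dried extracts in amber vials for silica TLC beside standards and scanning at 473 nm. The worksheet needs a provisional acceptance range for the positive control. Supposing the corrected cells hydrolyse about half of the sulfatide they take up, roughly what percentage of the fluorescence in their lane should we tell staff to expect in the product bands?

It is tempting to say 50%, but that requires the products to stay in the cells as well as the substrate does, so let us see what happens to the label. Some sulfatide could remain stuck to the dish or cell surface in FuGENE complexes. That would dilute the product signal, but washing and a long serum chase should limit it. In the lysosome, arylsulfatase A removes the sulfate, and since the NBD is on the acyl chain, we get fluorescent galactosylceramide. So far we have lost nothing.

However, these are living cells with 18 hours to continue, and we have no reason to think their other lysosomal enzymes are missing. Galactosylceramidase can convert that product to NBD-ceramide, and ceramidase can then release NBD-dodecanoic acid. This fatty acid is much more polar than a natural one, is poorly reused for lipid synthesis, and readily leaves cells. Outside it meets 2 mL of medium containing serum albumin, a large sink that can also draw off the NBD-lipid intermediates. Unhydrolysed sulfatide, being charged and held in lysosomes, should be retained much better. We then discard the medium and rinse, preferentially throwing away product.

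Could enough stay behind? Some ceramide may become NBD-sphingomyelin or glucosylceramide, but these too can reach the surface and be removed by serum. The later steps matter less, since chloroform/methanol recovers the neutral products well, amber vials limit bleaching, and all bands carry the same fluorophore.

We could therefore have a perfectly good positive control whose lane shows a weaker sulfatide band and almost nothing else. I would tell staff to expect faint product bands, probably under 10% of lane fluorescence and possibly undetectable. I am fairly confident the share will be well below half, but the actual figure is an inference and too uncertain to serve as an acceptance limit.

We should instead base provisional acceptance on the sulfatide remaining per unit of cell protein, which on your supposition should be about half that of the deficient cells if uptake is equal. Before issuing the worksheet, we should run one pilot that includes dishes harvested at six hours to compare uptake, and an acidified extract of the chase medium to look for the missing label.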